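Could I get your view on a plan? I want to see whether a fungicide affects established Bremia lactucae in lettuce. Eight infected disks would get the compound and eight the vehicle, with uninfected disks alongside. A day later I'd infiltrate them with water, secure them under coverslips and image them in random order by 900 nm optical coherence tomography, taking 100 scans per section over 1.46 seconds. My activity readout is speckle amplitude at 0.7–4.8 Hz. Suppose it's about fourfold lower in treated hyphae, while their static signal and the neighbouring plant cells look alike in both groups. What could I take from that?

I picture a hypha that has spent a day feeding from lettuce cells while exposed to compound or vehicle. Its moving organelles generate the fluctuating speckle. Then the air spaces around it flood, a coverslip goes on, and it waits to be scanned.

My first worry is oxygen, since flooded, covered tissue can run short over minutes to tens of minutes, slowing cytoplasmic transport. But vehicle hyphae undergo the same handling, and random order spreads any waiting across both groups. Mounting would have to affect treated hyphae far more to create a fourfold gap. With vehicle hyphae still active and neighbouring plant cells alike in both groups, I think that unlikely. I would simply keep the interval from infiltration to imaging short and consistent.

I also wonder whether a treated hypha could merely be harder to see, through lost contents or poorer light penetration. That would need a large optical change, which should also show in its static signal. The matching static signal argues against this, and 1.46 seconds of near-infrared scanning is unlikely to disturb the hypha much.

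I would take the result as good evidence that the fungicide strongly suppresses intracellular motion in established hyphae within a day, with no comparable effect on neighbouring host cells by this readout. It would not mean fourfold less biomass or 75% killing, because a quiet hypha may still be alive. To distinguish reversible arrest from death, I would wash parallel disks and follow renewed activity, growth and sporulation.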